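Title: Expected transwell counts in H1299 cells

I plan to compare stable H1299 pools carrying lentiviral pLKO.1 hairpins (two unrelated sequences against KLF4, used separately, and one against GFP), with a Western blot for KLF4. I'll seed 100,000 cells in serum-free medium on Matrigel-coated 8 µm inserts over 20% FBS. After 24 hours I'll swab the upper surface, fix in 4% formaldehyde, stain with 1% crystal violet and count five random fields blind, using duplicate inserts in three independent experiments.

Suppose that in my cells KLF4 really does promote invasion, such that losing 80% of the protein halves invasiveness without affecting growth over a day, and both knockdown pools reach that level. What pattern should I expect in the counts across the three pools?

Let's follow what produces a count. We seed equal numbers, the cells cross Matrigel towards serum, and we count those on the underside. Growth is unchanged over the day, so halving invasiveness should roughly halve the number arriving.

Could a hairpin silence something else that affects invasion? It could, but we have two unrelated sequences in separate pools. To mimic the KLF4 effect, both would need off-target effects of similar size and direction, which is unlikely. To erase it in one pool, an off-target effect would have to double invasion. The GFP hairpin matches the pools for transduction, selection and hairpin expression, and we have no particular reason to expect a large effect from it. Modest differences between the two knockdowns are much more plausible than a changed pattern.

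We might also ask whether 100,000 cells could crowd the underside and compress the difference. That would require the control to approach a continuous sheet or exhaust the cells above. With a Matrigel barrier and only 24 hours, usually a minority cross, so the counts should still follow invasiveness.

We should therefore expect the highest counts in the GFP-hairpin pool, with both KLF4 pools at about half that level and similar to each other. If the control gave 200 cells per field, for illustration, each knockdown would give roughly 100, alongside KLF4 bands at about 20% of control. Absolute counts will move between experiments with the Matrigel coating, but the ratio should stay near 1 to 0.5 to 0.5.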